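Optical density is supposed to track bacterial growth by the light that cells block. In brown liquor from treated wood, however, bacteria can also lighten the liquid, probably by breaking down its components. Lost colour offsets added cloudiness, and growing cultures can appear stalled.

Fluorescence is likewise meant to track crosslinking in gels of silk and tissue matrix. But the reagents dim the matrix's own glow, possibly by oxidizing it, so crosslinking is understated. In each case, the material writes into the channel reserved for the measurement.

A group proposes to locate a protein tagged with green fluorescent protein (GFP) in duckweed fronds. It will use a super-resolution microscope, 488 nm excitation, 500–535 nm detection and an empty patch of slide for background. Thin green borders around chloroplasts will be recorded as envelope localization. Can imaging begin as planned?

The blank lacks the specimen's pigments, so whatever they contribute will be assigned to the tag. Chloroplasts take the place of the liquor and the matrix, with a difference: those backgrounds fade over time, while this one could add light at a particular place, beyond the reach of uniform subtraction. Leaf protoplasts can show such false borders even at higher resolution, so duckweed warrants suspicion.

Neither a neat outline nor chlorophyll's distant red peak identifies a border as GFP. The group should first image untagged fronds at identical settings. It should then compare fluorescence decay times at the border, inside the chloroplast and in known GFP, which typically gives 2–3 nanoseconds, or separate the sources by spectrum. The envelope assignment must wait for that result.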